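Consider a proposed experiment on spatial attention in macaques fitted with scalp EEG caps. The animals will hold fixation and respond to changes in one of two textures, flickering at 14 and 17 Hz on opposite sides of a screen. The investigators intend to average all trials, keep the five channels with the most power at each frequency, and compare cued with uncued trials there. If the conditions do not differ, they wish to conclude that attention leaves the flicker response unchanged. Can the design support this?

It cannot, because it examines only the response maximum and assumes that any modulation must occur there. Averaging the conditions before choosing channels leaves that assumption intact.

The assumption is known to fail in adult human scalp current density. With constant lower-field flicker at 10 Hz on the left and 12 Hz on the right, responses are greatest contralaterally, whereas attention enhances them ipsilaterally. The same location cannot be presumed for macaques or faster flicker, so displacement is here a risk to be checked.

For each animal and frequency, calculate cued-minus-uncued evoked power and inter-trial coherence at every channel. Apply a two-tailed cluster-based permutation test to the full cap. With only a few animals, work within each one, shuffling trial labels about 1,000 times and recomputing the maps. Display the two conditions alongside their difference, and compare the effect at the strongest channels with that at their counterparts in the other hemisphere, at the flicker frequency and in adjacent bins.

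The investigators should make this full-cap test their primary analysis and base their conclusion on it.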